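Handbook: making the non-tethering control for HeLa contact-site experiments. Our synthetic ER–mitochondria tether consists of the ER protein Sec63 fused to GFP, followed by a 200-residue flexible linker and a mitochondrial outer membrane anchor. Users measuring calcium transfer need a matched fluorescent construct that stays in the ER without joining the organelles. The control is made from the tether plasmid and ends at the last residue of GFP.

1. Make the truncation as described. Removing an anchor can cause apparent aggregation when a long disordered linker remains dangling, as with yeast Ist2, although labs disagree and such constructs need individual checking. This cut removes the entire linker along with the anchor, so that concern does not apply.
2. Sequence the junction to confirm that the stop codon follows GFP.
3. Image beside the parent with an ER marker, because a network and nuclear rim confirm the expected targeting.
4. Use it as the non-tethering control, matching fluorescence so that expression is comparable.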